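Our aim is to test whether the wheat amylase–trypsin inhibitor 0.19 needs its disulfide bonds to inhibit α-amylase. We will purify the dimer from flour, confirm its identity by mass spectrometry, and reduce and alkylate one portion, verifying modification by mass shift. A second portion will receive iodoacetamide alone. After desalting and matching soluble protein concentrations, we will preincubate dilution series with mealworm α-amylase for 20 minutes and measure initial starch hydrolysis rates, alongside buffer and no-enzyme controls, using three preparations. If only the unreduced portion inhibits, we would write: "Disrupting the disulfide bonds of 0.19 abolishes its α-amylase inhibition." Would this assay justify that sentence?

Let's see what else could leave only the unreduced portion inhibiting. Iodoacetamide might damage residues other than cysteine, but your iodoacetamide-only portion sees that same chemistry and would have kept its activity. The mass shift will also show whether the reduced protein carries the expected number of additions.

Could leftover reagents fool us? Desalting removes most of them, and any that harmed the amylase would look like inhibition in the reduced sample, which is the opposite of your proposed result. Reductant could add colour in a reducing-sugar assay, but that would appear in the no-enzyme controls and shouldn't masquerade as an initial rate.

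Then there's the amount of inhibitor actually reaching the enzyme. Reduced 0.19 may well precipitate, but you match soluble protein after desalting, so you won't be comparing a full tube with an empty one. What remains might be unfolded, monomeric or in small aggregates, though those would be consequences of breaking the bonds, and your sentence doesn't specify a mechanism.

What about saturation or timing? A tight inhibitor in excess can hide a large loss of affinity, but the dilution series exposes that, and also shows over what range inhibition is absent. At, say, 100 nM and an ordinary association rate of a hundred thousand to a million per molar per second, binding takes tens of seconds to a couple of minutes, so twenty minutes is ample.

Finally, the caps add bulk to the cysteines, so you can't separate losing the crosslinks from capping their ends. But capping is how you keep the bonds broken, and you're claiming the effect of that disruption, with no claim about any individual bond.

So yes, that result across three preparations would justify the sentence, describing reduction and alkylation as your method. Go ahead as planned.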